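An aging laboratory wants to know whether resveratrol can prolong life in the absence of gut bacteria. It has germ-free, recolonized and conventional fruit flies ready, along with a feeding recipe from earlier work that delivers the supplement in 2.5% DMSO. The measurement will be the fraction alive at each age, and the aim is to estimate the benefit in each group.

Assuming independent risks, observed survival is S = B × V × R, where B is baseline survival and V and R are the solvent and supplement multipliers. Vehicle controls measure B × V, so division gives R.

However, 2.5% DMSO can kill germ-free adults that would tolerate it with their microbes. As V approaches zero, that division becomes uninformative. Solvent-free controls supply B but cannot restore R.

Therefore, start around 0.25%, using 400× stocks. That level is not proven harmless, so check that vehicle survival divided by solvent-free survival stays near one in every group, including recolonized flies. Otherwise, reduce DMSO again.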